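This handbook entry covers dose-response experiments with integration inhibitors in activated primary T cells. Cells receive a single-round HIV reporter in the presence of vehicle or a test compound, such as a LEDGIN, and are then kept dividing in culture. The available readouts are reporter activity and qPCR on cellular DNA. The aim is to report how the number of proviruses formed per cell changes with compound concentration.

1. Harvest around day 3. Expressing cells appear to be outgrown while silenced proviruses persist, so waiting for unintegrated DNA to clear can flatten or invert the curve.
2. Fit vehicle-normalized copies per cell from nested Alu-LTR qPCR, because total DNA includes unintegrated forms.
3. Repeat around day 7, and divide late by early copies at each dose to measure retention.
4. If retention rises with dose, report late counts as persisting proviruses, because they understate inhibition.
5. Check retention in every donor, because outgrowth is inferred from limited evidence.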